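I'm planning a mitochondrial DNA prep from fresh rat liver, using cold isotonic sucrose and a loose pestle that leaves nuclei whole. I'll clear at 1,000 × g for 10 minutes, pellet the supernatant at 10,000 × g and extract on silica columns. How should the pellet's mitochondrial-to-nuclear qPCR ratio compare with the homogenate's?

Best answer: You are naming a fraction by the force that brings it down, which misleads when something unwanted settles in the same range. That happens in moth thorax, where abundant nuclear DNA stays suspended at 1,000 × g and needs an intermediate spin to remove it before mitochondria are collected.

To spoil your enrichment, a large share of the nuclear DNA would likewise have to escape the first spin. But yours is packaged in whole liver nuclei, which are large, dense and readily pelleted at that force.

Expect a ratio well above the homogenate's, with some nuclear DNA still detectable. Run your two spins and extract the 10,000 × g pellet as planned.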